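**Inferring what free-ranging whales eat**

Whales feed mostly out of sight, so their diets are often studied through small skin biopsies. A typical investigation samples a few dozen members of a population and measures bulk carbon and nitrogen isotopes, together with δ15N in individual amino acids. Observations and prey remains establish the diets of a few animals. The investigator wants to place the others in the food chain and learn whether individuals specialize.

The choice of amino acids largely determines the answer. The conventional pairing of glutamic acid with phenylalanine can put a killer whale at the level of a grazer. Their difference grows less per trophic transfer than assumed, partly because phenylalanine itself seems to rise. Proline, which may respond less to diet quality, yields believable trophic positions (TP) in Norwegian killer whale skin:

TP = 1 + (Pro − Phe − 3.1)/4.5

This expression must be verified for each species, tissue and population. It rests on a few wild populations, laboratories have had mixed success, and it can reverse the order of species. After excluding peaks too small to replicate, apply it to the animals whose food is known. Multiply each prey's TP by its fraction of the diet, sum the products and add one. A serious mismatch with that expectation means the estimates should be set aside.

Where agreement is acceptable, calculate all individuals with the same divisor. Then substitute 5.5, a value fitted in hindsight to fish-eaters, to see whether the conclusions survive. With analytical standard deviations sPro and sPhe, the uncertainty is:

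SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5

Near TP 4, this amounts to one and a half levels. Much of it is common to samples of one tissue from one population, and comparisons should stay within those bounds.

Elevated phenylalanine need not signal another feeding ground. Regress its sum with lysine against each bulk isotope. Strong relationships suggest differing baselines, and weak ones in co-occurring whales suggest trophic enrichment.

Subtler habits, such as occasionally eating mammals, can escape both TP and skin threonine. Seek them by complete-linkage clustering on Euclidean distances, using untransformed δ15N of alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine. Identify each cluster by its members of known diet. Assignments remain provisional and describe only the last few months of feeding.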